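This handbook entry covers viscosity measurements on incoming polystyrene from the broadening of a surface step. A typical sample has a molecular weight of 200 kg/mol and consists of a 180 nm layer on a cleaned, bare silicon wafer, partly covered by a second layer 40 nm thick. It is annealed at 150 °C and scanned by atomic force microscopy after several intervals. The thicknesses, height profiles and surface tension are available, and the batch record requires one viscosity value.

A hasty slip correction would make this viscosity about six times too high. That correction belongs to long polystyrene chains on smooth amorphous fluoropolymer, where the slip length stays near 300–350 nm above roughly 100 kg/mol, even in slow levelling. These films rest on bare silicon, where the melt can be treated as sticking to the wall, so the ordinary analysis applies.

1. Set the slip length to zero. Long chains and a thin film do not by themselves call for a correction, since slip depends on the substrate.
2. Enter the measured layer thicknesses. The flow depends on thickness cubed, so small errors matter.
3. Plot the profiles against x/t^(1/4). Their collapse confirms that the initial transient has passed.
4. Fit ∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³] numerically, varying only v. This ratio of surface tension to viscosity is the sole unknown.
5. Divide the surface tension by v and record the result with the temperature. No second wafer is needed, because silicon is already the no-slip reference.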